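An enzymologist would naturally assume that enzyme which survives washing is on its particles for good. But my reading says that enzyme held on zeolite by a binding peptide, even after mild crosslinking, can leave in a releasing solution, and the loss resembles inactivation. Attachment is only proven for the conditions already met.

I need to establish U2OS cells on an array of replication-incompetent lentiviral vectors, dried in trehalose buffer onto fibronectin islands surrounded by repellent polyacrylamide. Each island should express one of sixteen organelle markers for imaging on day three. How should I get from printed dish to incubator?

This deposit has yet to meet liquid, and a hold that suffices during preparation can fail on wetting. Vector is my enzyme and the islands my particles, except that anything released could land on a neighbour and give it the wrong marker.

Stronger crosslinking rescues the enzyme, but would probably inactivate vector. With HEK293 cells, qualitative experience is that undisturbed vector mostly stays put, while rinsing before seeding or after attachment can increase mixing, possibly by dislodging vector or cells. I'll therefore seed directly at 40% confluence, rest the dish for 30 minutes at room temperature, and incubate in the same medium. For U2OS this is only a suspicion, so I'll compare fluorescence on vector-free islands in rinsed and unrinsed dishes printed together.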